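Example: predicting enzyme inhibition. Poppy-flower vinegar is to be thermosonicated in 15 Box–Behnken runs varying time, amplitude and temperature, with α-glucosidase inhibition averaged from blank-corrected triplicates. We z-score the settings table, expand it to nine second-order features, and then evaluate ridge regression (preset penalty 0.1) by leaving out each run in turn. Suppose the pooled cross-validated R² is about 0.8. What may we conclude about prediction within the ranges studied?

Each run is predicted by a model fitted to the other fourteen, but the scaling was calculated from all fifteen. We should ask whether this gives the model an unfair preview of the held-out run.

The means and standard deviations come only from time, amplitude and temperature, which were fixed by the design before any vinegar was treated. They contain no inhibition measurements. The squares and products are then calculated row by row, so they carry none either. Rescaling within each fold would shift the centres and scales slightly, but the features would still describe the same family of quadratic surfaces. With an intercept, ordinary least squares would give identical predictions. Ridge regression depends on scale through its penalty, but 0.1 is small beside feature sums of squares of roughly 15, so the difference should be negligible. The penalty was also preset, so it was not tuned to flatter the score.

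We can therefore take the result at face value. The model's squared error on omitted runs is about one fifth of the total variation in inhibition, giving a typical error of roughly 45% of the standard deviation between runs. Although fifteen runs make this an approximate estimate, we may conclude that the model usefully predicts α-glucosidase inhibition for this vinegar within the region covered by the design.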